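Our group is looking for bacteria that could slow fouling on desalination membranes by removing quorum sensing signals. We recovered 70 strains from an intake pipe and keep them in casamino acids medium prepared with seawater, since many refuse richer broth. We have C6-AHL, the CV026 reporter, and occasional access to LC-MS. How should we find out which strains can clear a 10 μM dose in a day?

Data in this kind of screen arise when leftover AHL diffuses from a well and prompts CV026 to make purple pigment. Anything that removes the signal or blocks that response therefore reads as degradation. Seawater casamino acids medium can abolish the halo without any cells, so dosing your cultures directly could give you 70 false leads. Use that medium for growth, and move the cells into phosphate-buffered saline (PBS) for the reaction. Simply buffering the medium is not a dependable remedy, because the cause is unknown.

1. Incubate 10 μM C6-AHL in sterile PBS under the conditions below, and verify a strong halo before committing your strains.
2. Grow each strain in its usual medium until turbid.
3. Spin 0.5 mL at 7,000 × g for 5 minutes. Draw off all the liquid and rinse once with PBS to limit carryover.
4. Suspend the cells in 0.5 mL of 1× PBS with 10 μM C6-AHL.
5. Shake at 150 rpm and 30°C overnight, up to 24 hours. Include cell-free PBS tubes with and without AHL.
6. Verify a final pH below 7.5, as alkali alone inactivates the signal.
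7. Overlay LB agar with 5 mL of 0.7% agar containing overnight CV026 at 1:100. Spin down the reactions, put equal supernatant volumes in 6 mm wells, and hold for 24 hours at 30°C.
8. Accept small or missing halos only when the incubated AHL control is distinctly purple.
9. Repeat with hits killed at 100°C for 15 minutes. Persistent loss points to adsorption or heat-stable activity.
10. Extract with ethyl acetate for LC-MS. Percent loss is 100 × (1 − sample signal / incubated control signal).

You may miss strains that need more salt or whose enzymes were discarded with the medium. Any saltier buffer must also pass step 1.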